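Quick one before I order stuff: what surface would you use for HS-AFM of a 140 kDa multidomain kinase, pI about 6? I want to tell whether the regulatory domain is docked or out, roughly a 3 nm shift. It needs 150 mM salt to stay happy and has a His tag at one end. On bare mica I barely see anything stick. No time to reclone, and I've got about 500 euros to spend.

I'd use a mica-supported lipid bilayer containing Ni-NTA lipid. It uses the tag you already have, works in 150 mM salt, and is less likely than a charged surface to force the regulatory domain in or out. Make it gel phase, because on a fluid bilayer the kinase will diffuse too fast to image.

1. Order DPPC and DGS-NTA(Ni), plus a small bottle of APTES as a fallback. The smallest packs should roughly fit your budget, but check shipping.
2. Dry down DPPC with about 5 mol% Ni-NTA lipid, hydrate to 1 mg/ml, and sonicate at 55 to 60 °C until nearly clear.
3. Dilute to 0.2 mg/ml in buffer with 5 mM MgCl2 and incubate on fresh mica for 15 minutes at the same temperature in a humid chamber. Cool slowly, rinse without letting it dry, and check that it is flat.
4. Add 10 to 50 nM kinase for five minutes, then rinse. Leave out EDTA, DTT and imidazole, using 0.2 mM TCEP if you need a reductant.
5. Start at 100 to 200 ms per frame, about 1 nm per pixel, and 1 to 2 nm free amplitude.

The main risk is that the kinase swivels on its tag and blurs your 3 nm shift. If so, treat fresh mica with 0.01 to 0.05% APTES in water for three minutes and rinse. Your protein is negative at pH 7.5, so it should stick, though in more varied orientations. If it still moves, briefly treat the APTES surface with dilute glutaraldehyde and rinse before adding protein. That suits counting states better than watching transitions.

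While you wait for delivery, try bare mica with 1 to 2 mM NiCl2 in your buffer, watching for aggregation.

Whichever surface works, measure the distance between domain centres, which is fairly insensitive to tip shape, and check that a ligand known to favour one state shifts the distribution.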